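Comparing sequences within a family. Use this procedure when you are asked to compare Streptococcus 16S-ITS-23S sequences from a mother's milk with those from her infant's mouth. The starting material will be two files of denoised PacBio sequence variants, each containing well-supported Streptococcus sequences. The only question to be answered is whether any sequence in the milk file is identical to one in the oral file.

Treat this as an ordinary sequence comparison. Long-amplicon profiles need special validation when a zero count is used to limit abundance, because they can miss a plentiful genus entirely. Support for that is limited and results vary among labs, so anyone making such a claim should check their workflow with a mock. Here, both sets of sequences are in hand, and the answer depends only on their bases.

1. Confirm that both files were produced with the same primer removal, quality filtering and denoising settings. Different processing can make the same molecule look like two variants.

2. Check that chimeras were removed, and compare the variants with those in the run's blanks. An artefact or shared contaminant could otherwise produce a misleading match.

3. Put all sequences in the same orientation and retain the full region between the primers. Reverse complements and leftover primer bases create false differences, while shortening the sequences can hide real ones.

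4. Align every milk variant against every oral variant from end to end. A local alignment can report perfect identity while leaving out a region that differs.

5. Call a pair identical only if it has the same length, no mismatches and no gaps. Rounded percentages can conceal a single difference in a sequence this long.

6. Inspect the supporting reads for pairs that differ by one or two bases, especially in homopolymers. Residual sequencing errors tend to occur there.

7. Record each pair's identifiers, read support and number of differences. Describe matches as identical amplicon sequences, since one genome can carry several operon variants and different strains can share one.

No abundance ceiling is being claimed, so additional mock runs or qPCR are unnecessary for this question. Complete the alignments and report which of the recovered sequences match.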